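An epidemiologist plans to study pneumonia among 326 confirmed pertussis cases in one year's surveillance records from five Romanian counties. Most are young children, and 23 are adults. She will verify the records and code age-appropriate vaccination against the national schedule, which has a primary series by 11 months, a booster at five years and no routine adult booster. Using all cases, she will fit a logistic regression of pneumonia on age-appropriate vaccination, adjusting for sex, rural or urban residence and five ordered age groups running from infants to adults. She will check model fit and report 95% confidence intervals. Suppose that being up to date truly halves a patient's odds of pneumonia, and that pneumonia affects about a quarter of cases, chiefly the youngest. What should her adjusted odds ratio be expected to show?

Her estimate responds to differences in pneumonia between up-to-date and other patients of similar age, so most of the information comes from the young children.

The adults are awkward because, without an adult booster, being up to date has no clear equivalent meaning for them. However, they are only 7% of cases, probably contribute very few pneumonias and have their own age category. To move the estimate much, they would need a substantial share of the events. Refitting without them should change little.

Age itself could produce an association even if vaccination did nothing, since both pneumonia risk and vaccination status change quickly in early life. Her adjustment should remove much of that, particularly with the groups entered as categories. She should check how babies too young for a first dose are coded, since many of them on either side could leave some bias, but nothing given suggests that they dominate.

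She should expect an adjusted odds ratio near 0.5. With about 80 pneumonias and reasonably balanced vaccination groups, a rough 95% interval would be 0.3 to 0.9, though her sample could easily give one that includes 1. She should describe this as halved odds among pertussis cases, since with pneumonia this common the risk ratio would be nearer 0.6.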